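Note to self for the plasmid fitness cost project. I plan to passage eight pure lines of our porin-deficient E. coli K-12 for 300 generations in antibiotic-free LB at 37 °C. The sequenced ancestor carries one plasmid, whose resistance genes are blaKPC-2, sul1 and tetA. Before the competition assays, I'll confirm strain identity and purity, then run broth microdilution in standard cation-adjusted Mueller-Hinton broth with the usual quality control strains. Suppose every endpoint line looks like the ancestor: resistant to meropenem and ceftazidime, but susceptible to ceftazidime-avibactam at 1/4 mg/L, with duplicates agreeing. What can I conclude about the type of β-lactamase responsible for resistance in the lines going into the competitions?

The ancestor carries blaKPC-2, which encodes a class A serine carbapenemase, and its porin defect slows drug entry. Together these explain resistance to meropenem and ceftazidime. Avibactam inhibits KPC but not metallo-β-lactamases, so a ceftazidime MIC falling to 1 mg/L in its presence is what I would expect if nothing important had changed.

In an unknown clinical isolate, that pattern would not identify KPC, because avibactam also inhibits AmpC, many extended-spectrum enzymes and OXA-48. But my endpoint lines are separated from a sequenced ancestor only by 300 generations in pure culture. There is no donor for a new enzyme, and a few mutations cannot turn KPC into a zinc enzyme. Contamination could introduce one, but the planned identity and purity checks address that.

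Could the assay broth mislead me? Low zinc can make metallo-β-lactamase producers look more susceptible, but there is no such gene here to mask. Moreover, ceftazidime alone fails in the same broth, with the same inoculum, so the rescue belongs to avibactam. Its own antibacterial activity is generally too weak at 4 mg/L to explain the result.

K-12 does have a chromosomal ampC, whose overexpression could matter in a porin-deficient cell. Yet antibiotic-free LB offers no obvious selection for it, and replacing KPC while reproducing the ancestral profile in all eight lines is implausible. Partial plasmid loss is more believable, since resistant cells can determine an MIC even when mixed with plasmid-free ones. That would affect the proportion of carriers, without changing which enzyme protects them.

I would conclude that resistance remains due to an avibactam-inhibited serine β-lactamase, almost certainly the inherited KPC-2, and proceed to the competitions without further enzyme typing. The MICs support the enzyme type, while the known ancestry supplies its name. They do not establish an unchanged sequence or copy number, but with identity and purity confirmed, I am very confident in this reading.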